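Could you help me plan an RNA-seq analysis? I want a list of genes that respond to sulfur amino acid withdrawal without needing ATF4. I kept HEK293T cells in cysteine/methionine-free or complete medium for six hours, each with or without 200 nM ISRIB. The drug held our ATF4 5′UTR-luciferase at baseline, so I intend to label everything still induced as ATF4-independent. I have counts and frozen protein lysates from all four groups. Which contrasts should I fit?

Before fitting contrasts, blot those lysates for ATF4. During cysteine/methionine withdrawal, ISRIB can silence this weakly induced reporter while only partly lowering the endogenous protein, even if the two agree under ER stress. Your list could therefore contain genes driven by leftover ATF4.

From the band intensities, calculate inhibition as (starved − starved with ISRIB)/(starved − fed), since the gap has no established size. If ATF4 remains above the fed level, fit the starvation-by-drug interaction, but describe genes that stay induced as "induced despite ISRIB." Calling them ATF4-independent requires a test such as a verified knockout.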